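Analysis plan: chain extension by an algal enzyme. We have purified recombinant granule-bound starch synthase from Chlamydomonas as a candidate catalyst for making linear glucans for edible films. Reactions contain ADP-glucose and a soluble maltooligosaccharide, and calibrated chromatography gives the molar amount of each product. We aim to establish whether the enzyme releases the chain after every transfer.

Mechanism will be assigned separately for each degree of polymerization (DP). The barley counterpart looks distributive on short acceptors, accumulates DP7, and appears processive from around DP8, where activity rises nearly threefold. A short acceptor could thus hide processivity, while DP7 could imitate it through faster-reacting products. That threshold is indirect evidence from one enzyme, so we will locate our own.

1. We will measure initial rates, k, on all available lengths at equal, subsaturating molarity and look for a jump.

2. We will follow maltotriose and an acceptor at or beyond the jump, provisionally DP9, from a few percent conversion, excluding samples taken after donor exhaustion.

3. Both series will be compared, at matched glucose incorporation, with the distributive model dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c(n) is the concentration of length n. Unmeasured longer chains will take the last measured rate, which we will then vary.

4. An unexplained early tail will support processivity if the share of long-acceptor products with multiple additions stays positive when extrapolated to zero conversion.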